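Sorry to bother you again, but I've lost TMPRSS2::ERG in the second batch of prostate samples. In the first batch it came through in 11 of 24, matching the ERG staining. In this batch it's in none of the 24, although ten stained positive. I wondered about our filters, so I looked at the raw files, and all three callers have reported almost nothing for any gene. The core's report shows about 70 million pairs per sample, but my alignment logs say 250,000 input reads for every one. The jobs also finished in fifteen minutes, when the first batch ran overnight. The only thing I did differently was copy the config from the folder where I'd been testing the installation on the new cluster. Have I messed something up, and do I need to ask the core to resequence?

You shouldn't need any resequencing. Almost certainly the test config has a read limit left in it, so the pipeline used only 250,000 of your 70 million pairs. That explains the identical counts, the quick jobs and the missing fusions, and it won't have harmed your original FASTQs.

- Run diff on this config and the first batch's. Look for 250000, or 1000000 if it takes lines from a FASTQ. In STAR the setting is readMapNumber, where -1 means all reads, but your pipeline may have its own subsampling option or test profile.
- If there's no limit, check whether the input paths point to small test files. Run seqkit stats on one pair, which should show about 70 million reads in each file. If your copies of the real files are short, download them again and verify the core's checksums.
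- Build the new config from the first batch's, changing only the paths and cluster settings. The test version may also have a cut-down reference or small memory and time limits. Human STAR alignment generally needs around 40 GB, and some callers need more.
- Use fresh output and work directories, with resume turned off, so the truncated results aren't reused.

Try one ERG-positive sample first. Once the log shows about 70 million input reads (STAR counts each pair as one) and TMPRSS2::ERG is back, launch the rest and expect another overnight run. You should see roughly ten positives. If an occasional stained case stays negative, check its ERG expression and discarded calls, as it may have low tumor content or another partner such as SLC45A3.

It's an easy slip, and checking the logs was exactly the right move. To catch it in future, have the pipeline stop whenever the aligner's input count falls well below the core's figure.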